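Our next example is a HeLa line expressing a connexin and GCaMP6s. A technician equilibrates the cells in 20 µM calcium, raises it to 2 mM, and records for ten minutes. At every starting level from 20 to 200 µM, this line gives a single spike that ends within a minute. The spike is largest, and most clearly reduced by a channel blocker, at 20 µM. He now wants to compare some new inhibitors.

The standard move is to start low enough to open plenty of channels and then integrate the fluorescence. Its weakness is that the integral includes everything the cell does with calcium. In keratinocytes, much of it comes from a second, slower rise, possibly an internal amplifier, which can fail if you preincubate at 20 µM rather than 60. With those cells, chasing channel opening can cost you most of your signal.

Does our technician have a second rise to lose? His line gives just one spike even at 60 µM and above. He records long enough to see a late response, and 2 mM is ample to support one. So the low starting level is hiding nothing, and he already knows that it gives his best contrast with the blocker.

He should carry on at 20 µM. He subtracts the baseline, scales each trace to a closing ionomycin response, and integrates from calcium addition until just before the ionomycin. Then he compares each inhibitor with vehicle and the known blocker, using a fresh culture every time.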